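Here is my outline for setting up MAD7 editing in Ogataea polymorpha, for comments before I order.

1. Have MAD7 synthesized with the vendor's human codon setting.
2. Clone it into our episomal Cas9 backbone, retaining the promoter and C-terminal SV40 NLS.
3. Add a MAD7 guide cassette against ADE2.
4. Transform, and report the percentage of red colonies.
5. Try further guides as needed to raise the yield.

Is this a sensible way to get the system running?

The readout is fine, but the plan varies only the guide, and the nuclear localization signal (NLS) may also need replacing. In Komagataella phaffii, human-codon MAD7 on an episomal HTX1 vector gives few or no GUT1 mutants with SV40, even though Cas9 edits well with that tag. The same MAD7 gene edits far better with the NLS from K. phaffii Set7. Your host and locus are different, so treat this as a risk to test. If it applies, repeated rounds of guide design would miss the fix.

I would revise the outline as follows.

1. Build two plasmids that differ only in the C-terminal NLS, one with SV40 and one with the K. phaffii Set7 signal as the first alternative to try.
2. Don't accept a fresh vendor optimization. Copy exactly a human-codon sequence that already edits well with Set7, or compare several if you have none. In K. phaffii, that choice moves editing between about a fifth and nine-tenths of colonies even with Set7. Keep the coding sequence identical within each pair, since the better tag can depend on it: MAD7 with K. phaffii codons can fail with Set7 yet edit with SV40.
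3. Use Inscripta's E. coli guide scaffold and the same ADE2 guide in both plasmids. It needs a TTTN PAM, and should be a proven guide if one is available.
4. Transform equal amounts side by side, starting with 100 ng each if that gives enough colonies in your host.
5. Score about 40 colonies per plasmid, chosen without regard to colour or size, and sequence a few red ones to confirm the edit.

If Set7 is far higher, adopt it. If SV40 already gives enough mutants, keep it, and if both are high, the NLS is not limiting with that guide. If both are low, examine the coding sequence, scaffold and guide expression, and try a second guide if the first is unproven. Order the parts for both plasmids together, and let this comparison choose the backbone.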